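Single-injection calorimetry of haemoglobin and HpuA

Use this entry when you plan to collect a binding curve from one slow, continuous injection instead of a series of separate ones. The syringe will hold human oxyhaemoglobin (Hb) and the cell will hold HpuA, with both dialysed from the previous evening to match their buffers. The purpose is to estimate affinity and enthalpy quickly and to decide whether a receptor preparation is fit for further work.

The instrument records heat flow as incoming Hb forms complexes and becomes diluted. If the proteins can no longer interact, only the dilution signal remains, and the record looks like that of a non-binder. Concentrated Hb and one version of HpuA can reach that state during overnight dialysis without reductant, even at 4 °C. The loss occurs before loading, so changing the injection mode offers no protection.

1. Start with fresh Hb at 1.3 mM tetramer and fresh HpuA at 130–200 μM. These amounts suit low-micromolar binding.

2. Dialyse both overnight at 4 °C against excess PBS containing 1 mM β-mercaptoethanol. This is the step that matters most. Treat both alike, because it is not known which one loses activity. The preference for this buffer comes from accumulated use and has not been documented in a parallel test.

3. Save the dialysate for rinsing the cell and adjusting concentrations. Any mismatch, including one in reductant, adds heat throughout the injection.

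4. Inject Hb into HpuA at 25 °C, slowly enough for binding to keep pace with delivery. The fit assumes that the mixture stays close to equilibrium.

5. Inject Hb into dialysate at the same rate and subtract this record. Diluted tetramers dissociate, and the resulting signal could otherwise be mistaken for binding.

6. If a corrected record is flat, look up how the samples were dialysed. If reductant was left out, return to step 1 with new aliquots of both proteins. Changing only the Hb could leave damaged receptor in the cell.

7. If reductant is unsuitable for your sample, replace dialysis with gel filtration of both proteins into PBS and titrate promptly, so that neither waits overnight. Put 600–800 μM HpuA in the syringe and 20–40 μM Hb in the cell, and subtract an HpuA-into-buffer run.

Assess a receptor preparation only after protected dialysis or prompt use from the column.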